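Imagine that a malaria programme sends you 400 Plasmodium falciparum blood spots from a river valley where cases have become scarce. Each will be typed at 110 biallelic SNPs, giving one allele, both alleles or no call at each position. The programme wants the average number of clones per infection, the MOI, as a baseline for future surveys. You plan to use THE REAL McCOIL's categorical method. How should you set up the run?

Start with an upper bound that is realistic for the valley, and distrust any high estimate from a sample that has no heterozygous calls.

The bound is called maxCOI, and you will be tempted to type 20, reasoning that unused room costs nothing. It does cost something. In simulated low-transmission P. falciparum populations, a cap of 20 with the default starting MOI of 15 gives some single-clone samples estimates in the teens. These samples have no heterozygous calls at all, and it happens even with about 100 SNPs. Most samples come out accurately, so a glance down the table may reassure you, but the mean is inflated. Your baseline would be too high. When the cap matches the simulated population's true maximum, accuracy improves.

First, then, pick your cap. You don't know the valley's true maximum, and taking it from the estimates you are trying to check would be circular. The first thing to try is the highest MOI in earlier, independent reports from the area. It isn't established that a cap borrowed like this helps, so you will be checking the result. Don't squeeze it as low as you can, either, or you will truncate the infections that really are complex.

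Second, put the starting MOI inside the cap. If you lower the cap below 15, the default start has to change too.

Third, take the very run you mean to publish, count the heterozygous calls in each sample, and plot the estimates against those counts. Look at the column above zero. Those points belong at about 1. Any that are well above it reveal the artifact, even if they now stop at your new cap, because a lower cap may limit the error without removing it.

Finally, send the programme the cap and starting MOI along with the mean, and mark those samples as likely artifacts.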